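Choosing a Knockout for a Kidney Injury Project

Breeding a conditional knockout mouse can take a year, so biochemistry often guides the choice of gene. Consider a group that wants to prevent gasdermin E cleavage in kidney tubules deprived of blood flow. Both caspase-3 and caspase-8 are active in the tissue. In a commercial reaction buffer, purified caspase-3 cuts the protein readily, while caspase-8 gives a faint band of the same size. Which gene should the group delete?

The gel favors caspase-3, but it describes a nearly neutral solution, and ischemic cells acidify. Caspase-8 cuts gasdermin E markedly better at pH 6.5 and appears able to bypass caspase-3 in acidified cells. Both enzymes cut at Asp270, so fragment size cannot identify the one responsible. The group could spend a year breeding mice that still make the fragment.

First, repeat the digests at pH 7.4, 7.0 and 6.5 in an assay buffer containing 25 mM each of MES and HEPES, adjusted at 37 °C. Incubate 2 µM substrate with and without 100 nM enzyme, and compare samples from 0, 30 and 120 minutes. At pH 6.5, confirm that a caspase inhibitor and the D270A mutation each abolish the product.

Next, measure intracellular pH in tubule cells during simulated ischemia, match the digest to it, and deplete each caspase separately in those cells. Choose the gene whose depletion suppresses cleavage. This check matters because evidence for the bypass is thin and may not extend to kidney.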